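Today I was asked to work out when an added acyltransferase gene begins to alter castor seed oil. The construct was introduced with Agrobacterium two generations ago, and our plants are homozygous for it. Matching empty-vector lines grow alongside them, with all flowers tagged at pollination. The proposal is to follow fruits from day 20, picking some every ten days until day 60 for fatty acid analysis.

Is day 20 too early to begin? It would be if I were injecting Agrobacterium into seeds that then had to spend three weeks on the plant. Seeds injected at 20–30 days almost always abort, which is why such work waits until about day 40. But these seeds inherit the construct, and nothing punctures them before picking. There is no injection injury to plan around. I will sample from day 20 as proposed, tag the usual few spares, confirm expression, and compare the lines at each age.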